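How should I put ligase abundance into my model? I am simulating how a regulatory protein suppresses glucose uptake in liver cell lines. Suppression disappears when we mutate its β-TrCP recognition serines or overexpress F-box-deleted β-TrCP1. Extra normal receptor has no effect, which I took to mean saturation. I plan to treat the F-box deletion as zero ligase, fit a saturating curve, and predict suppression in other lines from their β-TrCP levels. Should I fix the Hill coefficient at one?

Your zero point matters far more than the coefficient, and you haven't measured it. Cells expressing the truncated receptor have an occupied motif, while mutant cells have a broken one. Either state could exclude a different binding partner. The flat response to normal receptor fits saturation, but it also fits a ligase that plays no part.

Get a true zero by knocking out both paralogs, then reintroduce receptor at several measured levels. At each level, calculate S = 1 − (uptake with regulator / uptake without regulator), for both wild type and the serine mutant. The quantity to model is S(wild type) − S(mutant).

If wild-type suppression falls to the mutant's level without receptor and recovers with add-back, fit your curve to that difference. If a difference remains, include a ligase-independent term. Don't estimate that term from siRNA, because residual receptor may sustain considerable activity.

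Be careful about extrapolating, too. The evidence behind this advice concerns HIV-1 Vpu, for which labs using different cells and depletion methods reach different answers. Repeat the test in a second liver line before trusting the predictions.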